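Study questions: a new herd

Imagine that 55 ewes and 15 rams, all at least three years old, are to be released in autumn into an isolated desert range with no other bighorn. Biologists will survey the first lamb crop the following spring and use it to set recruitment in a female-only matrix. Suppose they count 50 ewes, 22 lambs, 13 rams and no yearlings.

**1. What should be established before calculating recruitment?**

Establish whether any animal counted as a ewe could be a yearling. Here none could. Every founder is an adult, no neighboring herd supplies immigrants, and the only sheep born on the range are still lambs. Zero is the correct yearling count.

**2. When would an empty yearling column call for a different calculation?**

It would in an established herd whose earlier lamb crops should, year after year, have left more yearlings than were recorded. That often happens in desert bighorn surveys, probably because observers mistake yearlings for ewes. One would then divide lambs by ewes plus all yearlings, applying the result once to adult females and twice to yearling females. This herd has no earlier crop to go missing.

**3. What value belongs in this matrix?**

The ratio is 22/50 = 0.44 lambs per ewe, with no dilution to undo. Assuming half the lambs are female, use 0.22 daughters per breeding female, and give the yearling stage no recruitment.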